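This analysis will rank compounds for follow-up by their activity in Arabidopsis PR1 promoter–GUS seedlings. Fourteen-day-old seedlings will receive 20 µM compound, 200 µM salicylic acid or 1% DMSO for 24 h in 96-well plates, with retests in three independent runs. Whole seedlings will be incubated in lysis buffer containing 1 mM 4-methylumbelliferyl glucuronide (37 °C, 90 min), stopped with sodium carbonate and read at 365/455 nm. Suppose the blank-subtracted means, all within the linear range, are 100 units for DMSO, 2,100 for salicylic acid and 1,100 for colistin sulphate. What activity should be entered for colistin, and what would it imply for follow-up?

Colistin is a cationic, membrane-active peptide, so it might improve substrate entry into whole seedlings and raise fluorescence without inducing PR1. However, every seedling is assayed in lysis buffer, which already permeabilises the tissue, and better access would have to reveal eleven times the basal activity to explain this signal. That is unlikely. Toxicity or adsorption to the plate would tend to lower the reading.

Optical interference is also a small concern. Colistin has no appreciable fluorescence at 365/455 nm, salicylate is excited mainly at shorter wavelengths, and carbonate brings all wells to an alkaline pH at which methylumbelliferone fluoresces fully. Any effect of 1% DMSO is represented in the baseline, provided the solvent is matched.

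The ordinary calculation therefore stands. Colistin's activity is (1,100 − 100)/(2,100 − 100), so it should be entered as 50% of the salicylic acid response, equivalent to 11-fold over DMSO. Reaching this at a tenth of the reference concentration makes it a good hit, although single doses cannot establish relative potency. It merits follow-up with a dose–response series, a check of seedling health and RT-qPCR of endogenous PR1.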